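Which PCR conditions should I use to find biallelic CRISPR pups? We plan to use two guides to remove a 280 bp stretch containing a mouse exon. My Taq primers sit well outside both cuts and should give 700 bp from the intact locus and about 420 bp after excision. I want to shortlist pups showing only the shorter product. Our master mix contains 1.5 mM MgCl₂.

Use your master mix as it is, at the usual annealing temperature. Standard magnesium causes trouble when a primer lying over the cut must tell wild type from a small indel, because the mutant can amplify too. Those assays call for testing lower magnesium and hotter annealing, with results that vary by lab. Your primers flank the edit and are meant to amplify both alleles, and the 280 bp difference is easily seen on agarose. Run wild-type and no-template controls alongside, and shortlist the pups with only the 420 bp band.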